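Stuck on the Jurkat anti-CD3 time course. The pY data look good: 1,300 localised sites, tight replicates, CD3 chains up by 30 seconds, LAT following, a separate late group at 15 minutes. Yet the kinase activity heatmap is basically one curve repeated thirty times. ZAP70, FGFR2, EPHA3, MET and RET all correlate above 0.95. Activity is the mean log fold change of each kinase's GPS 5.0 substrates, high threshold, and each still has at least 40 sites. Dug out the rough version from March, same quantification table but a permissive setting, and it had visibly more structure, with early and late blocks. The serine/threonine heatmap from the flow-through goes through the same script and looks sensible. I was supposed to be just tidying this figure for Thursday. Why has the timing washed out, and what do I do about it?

The high threshold has probably left your tyrosine kinases sharing much the same sites, so you're averaging the same data thirty times. In GPS 5.0, tightening the cutoff increases overlap even between distantly related tyrosine kinases, possibly because their top scores go to the same well-studied sites. Forty sites each needn't mean forty different ones. The March version points to the cutoff, while the sensible serine/threonine result argues against a general script bug. Those sets generally become more distinct on high, so leave that heatmap alone.

Rerun today's script changing only the threshold, and compare pairwise Jaccard overlap between substrate sets (shared sites divided by sites in either set). If overlap rises on high, that's your answer. If the sets are distinct, see whether the late sites were filtered out, leaving the shared early rise to dominate every mean. If the permissive run doesn't restore March's blocks, compare the scripts and prediction tables, especially the join.

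For Thursday, use the low threshold for pY if it restores distinct sets, keep only kinases expressed in Jurkat, and merge heavily overlapping ones (Jaccard about 0.5 or more) into labelled groups. Score each against all pY sites at that time point, as a KSEA z-score does, to remove the common rise. State the threshold and show the high version in the supplement, since more structure doesn't prove the assignments are right.

If the rows still look alike, cluster the regulated sites themselves and label the CD3 chains, ZAP70 Y493, LAT and the late group, adding curated kinase assignments where available. That shows the timing directly and may well be the stronger main figure.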